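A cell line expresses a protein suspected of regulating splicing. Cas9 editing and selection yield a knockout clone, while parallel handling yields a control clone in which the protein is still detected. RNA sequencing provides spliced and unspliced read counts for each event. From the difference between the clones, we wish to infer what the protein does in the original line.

Both counts scale with transcript abundance, which cancels in f = spliced/(spliced + unspliced). Let f depend on protein level x, with parental level P. The desired effect is

D = f(P) − f(0).

The control descends from one selected cell and expresses rP, so we observe

d = f(rP) − f(0).

A visible band establishes only that r > 0. For a linear response, d = rD. For a threshold between rP and P, d = 0 however large D is. For a target already saturated at rP, d = D. Thus a weak control preferentially reveals sensitive targets, and replication, which leaves r unchanged, cannot remove the bias.

Since little is known about typical values of r, measure it on one blot against parental dilutions, with matched treatment and loading. Choose controls with r near 1, measure f(P) directly, and verify several known targets. The model assumes that clones differ only in x, so test it by graded rescue up to P and acute depletion of parental cells. While r is small or unknown, d ≈ 0 does not imply D ≈ 0.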